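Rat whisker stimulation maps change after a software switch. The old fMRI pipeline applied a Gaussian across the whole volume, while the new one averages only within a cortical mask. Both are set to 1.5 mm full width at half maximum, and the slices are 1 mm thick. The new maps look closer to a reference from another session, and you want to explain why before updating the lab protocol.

Such maps can arise because masking leaves fewer voxels to average, so the same width smooths less. To check, run repeated unit-variance white noise volumes through both pipelines on each rat's grid. Compute the effective voxel count, N = 1/output variance, and narrow the unmasked Gaussian until median cortical N matches. The match is approximate, so also compare real residual variances. Rescore both, alongside unsmoothed data. Credit the mask only if its lead survives matching. If neither beats unsmoothed data, report that the better filter harmed agreement less.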